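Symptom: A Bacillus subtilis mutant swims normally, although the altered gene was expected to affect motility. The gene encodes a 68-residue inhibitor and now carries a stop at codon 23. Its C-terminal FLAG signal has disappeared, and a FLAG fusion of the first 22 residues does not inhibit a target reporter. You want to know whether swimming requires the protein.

The remaining peptide may still work. Even a small tag can inactivate something so short, and your blot misses products ending before FLAG. How often this happens is unknown, so check directly.

Build a null that makes no peptide, including from internal starts. Assay it alongside the exact untagged mutant, wild type and an empty control. Using normalized reporter signals, calculate (null − mutant)/(null − wild type). Values near one indicate retained inhibition, and values near zero support its loss. Judge the requirement for swimming from the null.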